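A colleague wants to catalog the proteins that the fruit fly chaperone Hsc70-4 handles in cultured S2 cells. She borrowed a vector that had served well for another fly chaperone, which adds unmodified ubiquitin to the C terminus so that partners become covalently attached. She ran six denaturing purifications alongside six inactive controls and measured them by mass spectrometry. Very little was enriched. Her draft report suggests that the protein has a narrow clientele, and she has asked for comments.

The draft's conclusion should wait until the bait has been remade with K48R ubiquitin. The borrowed vector retains lysine 48, where chains can grow and probably condemn the fusion and its attached partners to the proteasome. Human HSC70, which helps bring clients to degradation, can lose virtually its whole list with wild-type ubiquitin, whereas its close relative HSP70 is spared. Success with another fly chaperone therefore cannot vouch for this one.

The evidence comes from human cells of one line, and the mechanism is an inference, so the effect in flies is uncertain. She could examine ladders from both variants with and without a short proteasome inhibitor treatment, an untried but reasonable test. K48R is the right default either way.

I recommend that she first make the substitution in Hsc70-4 and in any bait she will set beside it. Each needs a matching ΔGG version, without ubiquitin's final two glycines, and she should also express ubiquitin by itself. A blot should show laddering from the active fusion and none from ΔGG.

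Next, she should increase the denaturing purifications to about twelve active and twelve ΔGG, since six can miss many partners. Extra replicates of the old construct are unlikely to rescue it.

For analysis, she should normalize to bait recovery and impute gaps from the bottom 5% of intensities. Enrichment is the active mean divided by the ΔGG mean. P-values come from 1,000 random relabelings, with the false discovery rate controlled at 5%. She should then strike out anything caught by ubiquitin alone and rank the remainder by recurrence across independent experiments.

Finally, she should confirm that fly HOP and HSP90 are present and run a substrate-binding mutant, treating the partners it loses as likely clients. Only then can she say how broad the clientele is.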